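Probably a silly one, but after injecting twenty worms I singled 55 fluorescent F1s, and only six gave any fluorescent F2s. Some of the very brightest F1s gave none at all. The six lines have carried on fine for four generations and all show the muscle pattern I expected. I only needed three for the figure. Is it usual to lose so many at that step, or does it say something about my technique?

That's entirely usual, and your technique is fine. Roughly one in ten fluorescent F1s gives a transmitting line, with plenty of variation between mixes, so six from 55 is just what you'd expect. Getting 55 F1s from twenty worms also shows that you're hitting the gonad.

Most fluorescent F1s carry injected DNA in some of their somatic cells without having a heritable array in the germline. Brightness tells you how much DNA ended up in the muscle, and says little about whether it will be passed on, so very bright F1s are often dead ends. Next time, single the dimmer ones as well, and budget about 10 to 15 F1s for each line you want.

For the figure, choose three lines with good transmission, healthy movement and moderate expression, and report that all six showed the same pattern. Lines from separate F1s are conventionally counted as independent. Image several animals per line, because arrays are lost during cell division and any one worm may have a few dark muscle cells. Keep picking fluorescent animals at each transfer, and freeze the lines now, while carriers are plentiful.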